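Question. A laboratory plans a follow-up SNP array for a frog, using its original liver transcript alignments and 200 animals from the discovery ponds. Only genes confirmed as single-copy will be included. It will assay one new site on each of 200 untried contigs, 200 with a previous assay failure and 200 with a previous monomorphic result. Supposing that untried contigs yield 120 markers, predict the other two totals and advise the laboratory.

Model answer. Collapsed paralogues are the familiar hazard of transcript assemblies, but these genes are single-copy.

Two groups revisit earlier sources, and only in one has the source been shown to mislead. Inferences that rest on the same observations are not independent, so overturning one weakens the others. A measurement that never works overturns nothing.

Here a monomorphic result probably implicates erroneous reads or a rare haplotype extending across several predicted sites. A failure probably implicates only the sequence beneath an oligo. Treating both alike would undervalue the failed contigs and overvalue the monomorphic ones.

In fish EST panels, monomorphism carries over strongly and failure barely does, which suggests nearly 120 markers from the failed group and about 80 from the monomorphic group. These totals are provisional for a frog, particularly if its exons are short. The laboratory should pilot all three groups, multiplying assay success by the polymorphic fraction for each. Unless that reverses the ranking, it should transfer the monomorphic group's slots to untried and failed contigs, avoiding the earlier oligo sites.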